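Count every Pseudomonas colony that clears milk agar as a cooperator, and you will count too many. Clearing mainly shows one secreted enzyme, but living on milk protein takes a second, which some colonies leave their neighbours to supply.

Likewise, fly larvae short of moulting hormone may moult once when fed cholesterol, probably using residual enzyme activity. Call that rescue and you blame cholesterol supply, although the whole pathway is weak and the larvae soon stall. Both tests stop short of the finish.

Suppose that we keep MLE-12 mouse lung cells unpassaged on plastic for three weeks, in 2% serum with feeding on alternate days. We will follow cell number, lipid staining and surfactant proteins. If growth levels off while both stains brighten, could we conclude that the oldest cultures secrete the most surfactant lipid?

Those stains, like the cleared agar and the single moult, leave the remaining work untested. Phospholipid must still be made and exported, so we risk overrating the old cultures.

That happens in unpassaged human A549 cells in DMEM. Arrest, stored lipid and rebounding surfactant protein A accompany failing metabolism and death. Secretion per unit protein is highest around day 7, and phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Mouse cells may differ, so test them. Label with carbon-14 acetate for 48 hours before harvests on days 4, 7, 10 and 21, check viability alongside, and compare secreted lipid counts per unit protein.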